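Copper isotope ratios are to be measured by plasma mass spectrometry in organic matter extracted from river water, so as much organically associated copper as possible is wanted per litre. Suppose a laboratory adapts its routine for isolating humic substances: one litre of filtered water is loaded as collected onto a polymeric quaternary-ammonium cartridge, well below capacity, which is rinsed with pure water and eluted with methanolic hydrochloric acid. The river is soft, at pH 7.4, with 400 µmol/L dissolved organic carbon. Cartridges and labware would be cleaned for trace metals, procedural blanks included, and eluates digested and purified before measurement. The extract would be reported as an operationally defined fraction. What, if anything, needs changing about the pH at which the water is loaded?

Your cartridge retains material mainly by negative charge, so the copper you recover will be whatever stays attached to anionic organic matter during loading and rinsing. The pH has to suit both the retention and the binding.

Quaternary ammonium groups stay positive regardless of pH, and at 7.4 the carboxyl groups of humic substances are largely ionised. Copper binding is also strong there. Trace copper will neutralise very little of the charge, since 400 µmol/L of carbon should carry a few tens of micromoles of carboxyl groups per litre. Soft water and loading well below capacity limit competition from other anions.

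Acidifying to about pH 2 is familiar from humic isolation, but it serves hydrophobic sorbents, which need the acids neutralised. Here it would weaken retention and release copper from its ligands, possibly fractionating the isotopes. Raising the pH would add little carboxylate charge while shifting the natural speciation. Acid is useful at elution, where any copper it releases is collected anyway.

Could inorganic copper be counted as organic? Free copper ions and neutral copper carbonate are not retained by anion exchange, and the anionic dicarbonate complex is very minor in soft water at this pH. Contamination is covered by your cleaning and blanks. Conversely, could organic copper be missed? Neutral or cationic complexes may pass through, but your operational definition allows for that. Quaternary ammonium groups do not chelate copper, so they should not strip it from its ligands, and a pure water rinse supplies little to displace it. Digestion and purification then deal with the methanol, chloride and other matrix that could bias the ratios.

Nothing about the loading pH needs changing. Load the filtered water as collected, at pH 7.4, and report the extract as the operationally defined fraction you propose.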